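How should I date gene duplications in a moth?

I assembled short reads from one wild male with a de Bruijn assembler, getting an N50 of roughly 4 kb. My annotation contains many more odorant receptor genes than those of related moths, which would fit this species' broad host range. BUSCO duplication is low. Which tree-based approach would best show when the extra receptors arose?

Establish that they are separate loci before dating them. In a diploid with heterozygosity near or above 1%, a fragmented assembly can swell by about half, probably because alleles become separate contigs, while also losing genes. A tree would display those alleles as recent duplications. BUSCO can miss this because broken copies score as fragmented or missing.

Use your reads' k-mer spectrum to predict haploid length and heterozygosity. Reassemble at several closely spaced settings, since a tiny change can transform the outcome. For each version, map reads back, discard duplicates, call SNPs, and divide their number by sequence length. Keep the contiguous version closest to the predictions.

Next, match your receptor regions to that version at 98% identity, counting each reference base once. More sequence with lower depth and heterozygosity suggests artificial copies. Less sequence with both raised suggests collapsed paralogs, which you can seek at about 80% identity. Lower depth with higher heterozygosity may mean both, so examine repeats.

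Date only the copies that pass. The inflation is poorly characterized across species, so avoid applying a blanket correction.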